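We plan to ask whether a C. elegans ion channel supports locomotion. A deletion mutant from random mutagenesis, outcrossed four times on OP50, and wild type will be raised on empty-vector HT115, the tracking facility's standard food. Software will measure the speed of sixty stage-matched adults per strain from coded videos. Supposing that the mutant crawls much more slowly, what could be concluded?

Model answer: Observer bias is the obvious concern, but automated scoring of coded videos removes it.

More important is that a single lineage, cleaned up under one condition, represents the gene under another. Unnoticed variants travel with a lineage and can add to a phenotype or subtract from it. The stock ceh-17 mutant illustrates subtraction, since its shortage of sleep shows only after crossing to wild type. Here a passenger mutation could add sluggishness, and the channel would acquire a function it doesn't have. We could conclude only that this strain is slow on this food.

A background mutation can be almost undetectable on OP50 yet disabling on HT115, even without knockdown. Loss of the copper importer chca-1 impairs both growth and movement in this way. We should therefore track several homozygous outcrossed lines and an independent CRISPR null beside wild type, on both diets. The HT115 must be pure, so start from bleached eggs, as even 1% OP50 can make an affected line look sound. If the new null moves normally, suspect the background. If both alleles are slow and restoring the channel gene rescues them, attribute the defect to the channel.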